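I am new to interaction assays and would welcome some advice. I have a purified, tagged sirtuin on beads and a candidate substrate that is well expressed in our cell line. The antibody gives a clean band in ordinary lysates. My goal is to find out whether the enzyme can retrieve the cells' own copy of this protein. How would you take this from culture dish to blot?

Your most important decision comes the day before harvest. A sirtuin often grips an acylated substrate better than the deacylated product, and ordinary cultures may contain mostly product. Your clean band cannot distinguish them, and no lysis buffer will replace a missing acyl group.

Grow matched dishes for 24 hours with either 10 mM nicotinamide or vehicle. Lyse them cold, clarify, and reserve inputs. Rotate about 500 µg of each lysate with 30 µg of bait overnight at 4°C, adding no NAD⁺, and do the same with tag-only beads. Wash five times and blot, reading each bound lane against its own input. Look for stronger capture from the treated cells.

The evidence for these conditions is limited, so check viability and confirm that acylation rises in your line. To do so, immunoprecipitate the candidate from parallel dishes lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for several acyl marks. If capture improves, follow up with a direct deacylation assay before calling the protein a substrate.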